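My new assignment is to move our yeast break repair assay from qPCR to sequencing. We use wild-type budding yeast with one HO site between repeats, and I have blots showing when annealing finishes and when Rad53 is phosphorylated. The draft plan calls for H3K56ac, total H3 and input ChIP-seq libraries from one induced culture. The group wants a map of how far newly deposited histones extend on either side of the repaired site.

Mapping H3K56ac over H3 in untreated cells is the default, but it could show nothing, because sirtuins seem to remove the mark almost on arrival despite the checkpoint. Deeper sequencing cannot restore it.

I will run cultures with and without 25 mM nicotinamide, present from before reassembly onward. I will time repair in each and harvest densely as product appears, since the rise should be fleeting. For each window, I will compare H3K56ac/H3 with its precut value, viewing distant regions separately. The supporting evidence is limited, so I will locate the peak by qPCR before making libraries.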